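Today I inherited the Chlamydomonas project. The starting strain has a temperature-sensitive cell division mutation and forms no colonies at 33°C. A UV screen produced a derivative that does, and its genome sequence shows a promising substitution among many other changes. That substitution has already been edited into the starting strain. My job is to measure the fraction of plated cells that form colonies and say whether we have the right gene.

Most people would plate the edited strain at 33°C and drop the candidate if nothing grew. But the derivative may survive there only with help from its other mutations, so a real suppressor alone could leave my plates empty. I will first plate the starting strain in 0.5°C steps downward until colonies appear. Then I will compare all three strains at every step from there to 33°C, checking temperature at the plates. I cannot predict the offset, but half a degree might suffice. Rescue only on cooler plates would mean partial suppression.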